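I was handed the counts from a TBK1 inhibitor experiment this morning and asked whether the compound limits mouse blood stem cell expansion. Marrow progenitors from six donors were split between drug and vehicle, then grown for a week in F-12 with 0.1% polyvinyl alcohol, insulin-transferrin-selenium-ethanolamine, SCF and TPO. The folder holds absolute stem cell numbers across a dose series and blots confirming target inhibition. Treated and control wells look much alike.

Stem cell counts can miss a need for basal interferon signaling when the medium contains albumin, since such cultures differentiate and release inflammatory cytokines that may replace the blocked signal. Had these cells grown in SFEM, I would repeat the treatment in polyvinyl alcohol medium. But that is what they grew in, with no albumin added, so I can analyze the counts as usual. I will average the donors' log drug-to-vehicle ratios at each dose. If the confidence intervals exclude a meaningful loss, I will report that expansion tolerates the inhibitor in this medium.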